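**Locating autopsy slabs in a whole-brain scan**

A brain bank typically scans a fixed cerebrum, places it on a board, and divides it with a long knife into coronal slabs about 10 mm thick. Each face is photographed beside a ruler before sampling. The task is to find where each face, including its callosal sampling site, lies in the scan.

Treat the face as two surfaces. The hemispheres spread or close at the fissure and seem to slide past each other, so even a straight cut may jump in MRI depth at the midline. Fitting one gently curved surface misplaces the tissue there.

Prepare a 3D mask of each hemisphere and reduce the grayscale photograph to MRI resolution. Score alignment with modality independent neighborhood descriptors, which compare local patterns of self-similarity. For each mask, fit a rigid pose, an affine transformation, and then in-plane displacements at about 32 control points.

Always end by freeing in-plane and through-plane displacements together, since in-plane warping alone merely distorts anatomy from the wrong level. Set the depth bound well beyond 3 mm, as tissue may shift roughly twice that far.

Join the results with T = wT_left + (1 − w)T_right, tapering w from one on the left to zero on the right. Choose a taper that aligns the callosum without folding. The taper is untested and the sliding is inferred, so confirm accuracy on landmarks withheld from fitting.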